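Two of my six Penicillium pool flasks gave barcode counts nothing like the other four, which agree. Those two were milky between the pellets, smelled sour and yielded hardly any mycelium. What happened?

Those two flasks were almost certainly contaminated, most likely with bacteria, or possibly with yeast. Healthy pelleted Penicillium leaves fairly clear broth, so milkiness and a sour smell point to a faster grower that took the nutrients and suppressed the fungus. The counts then reflect competition and sparse fungal template. Exclude both on the culture evidence, record why, and analyze the four that agree.

To confirm it, look at leftover broth at 400x to 1,000x beside a good sample. Bacteria appear as tiny rods or cocci, and yeasts as larger budding cells. You can also streak it on LB and YPD for a day or two at 30 °C. If only DNA remains, a much stronger 16S qPCR signal than in the good samples points to bacteria.

The likely sources, in order, are these:

1. Something got into the individual flasks, through handling, wet closures or incomplete sterilization. Use freshly autoclaved flasks with dry plugs, fill them to about a fifth to prevent splashing, and inoculate in a cabinet.
2. Those two shared a contaminated bottle of medium or supplement. Check your notes, incubate a sample of each suspect in sterile broth, and replace anything that clouds.
3. The spores carried a low level of contamination, which is more likely if those flasks came from a separate aliquot. Plate some on LB with cycloheximide to reveal bacteria, and thaw a fresh aliquot if any grow.

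Next time, include an uninoculated flask and a spare replicate, and check the broth under the microscope at 24 hours and at harvest. Chloramphenicol at 50 µg/mL is reasonable insurance if every flask gets it, though it won't stop yeast. If the problem persists, go back to the master stock, since regrowing the pool to clean it would shift its composition.

Freeze a milliliter of broth from every flask at harvest, so you can investigate any later outlier.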